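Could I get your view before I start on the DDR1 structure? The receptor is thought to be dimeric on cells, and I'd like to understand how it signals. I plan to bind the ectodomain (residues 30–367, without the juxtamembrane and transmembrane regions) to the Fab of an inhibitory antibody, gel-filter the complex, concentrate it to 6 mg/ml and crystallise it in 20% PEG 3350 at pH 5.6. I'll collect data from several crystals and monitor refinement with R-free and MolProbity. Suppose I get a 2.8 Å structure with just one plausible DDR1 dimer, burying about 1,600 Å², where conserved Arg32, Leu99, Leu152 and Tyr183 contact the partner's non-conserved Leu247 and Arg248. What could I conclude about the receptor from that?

You could conclude how the ectodomain folds, where the inhibitory Fab binds, and that there is a conserved surface patch worth testing. You couldn't conclude that this dimer is the one on cells, or build a signalling mechanism on it.

My first question is whether crystallisation alone could make that contact, and here it easily could. At 6 mg/ml the complex is at roughly 70 µM, and in the crystal it will be millimolar, where very weak interactions are enough. Molecules have to touch to form a lattice, so being the only plausible dimer counts for little. If 1,600 Å² is the total, that is about 800 Å² per subunit, which fits either a large packing contact or a modest biological interface.

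Does the conservation rescue it? I don't think so, because it is one-sided. I'd expect a conserved dimer to preserve both surfaces. Arg32, Leu99, Leu152 and Tyr183 could well form a functional binding site that, lacking its usual partner, has picked up a convenient Leu247 and Arg248 from a neighbour. You have also removed the transmembrane region, which can drive association, and added a Fab that blocks signalling, so even a real dimer might be an inactive form. R-free, MolProbity and more crystals of the same form will support the coordinates without settling any of this.

I'd still solve the structure, and run SEC-MALS with and without Fab, bearing in mind that a monomer in solution wouldn't exclude weak association in a membrane. The most useful test is to mutate each side separately in full-length DDR1 and measure surface expression, collagen binding, dimerisation and collagen-induced phosphorylation. If disrupting either side impairs signalling in otherwise intact receptors, the interface gains real support. If only the conserved patch matters, you have probably found a functional site whose partner in the crystal is incidental.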